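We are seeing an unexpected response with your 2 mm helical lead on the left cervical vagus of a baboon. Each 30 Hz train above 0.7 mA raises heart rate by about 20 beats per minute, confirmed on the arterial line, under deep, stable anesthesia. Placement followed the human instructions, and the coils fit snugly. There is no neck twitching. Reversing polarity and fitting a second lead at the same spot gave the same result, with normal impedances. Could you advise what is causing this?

The likeliest cause is recruitment of sympathetic fibers, because the coils either include the sympathetic trunk or a cardiac branch, or are on the wrong nerve. In rhesus macaques the trunk can merge with the vagus and look like one nerve. Baboons may be similar, but only dissection will tell. A snug fit and normal impedance don't establish what is enclosed. Two leads giving the same result make a hardware fault unlikely.

The quickest check is to watch the left vocal fold and pupil during a train, without neuromuscular blockade. Vagal stimulation should move the fold, usually below 0.7 mA, even without visible neck twitching. Pupil dilation on that side alone with no fold movement suggests the sympathetic trunk, while both responses suggest that both nerves are being recruited.

In either case, extend the exposure and trace the nerves under magnification. The vagus lies within the sheath between the carotid and jugular, but don't assume the trunk lies behind the sheath as in humans. If you can't find it, suspect fusion. Separate any accompanying strands, delicately opening any shared epineurium while sparing the fascicles. Place every coil on the vagus alone and retest, expecting little or no cardiac slowing. If they won't separate safely, move 1 to 2 cm along the nerve to where they are distinct.

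If the vagus is cleanly isolated, consider a reflex through vagal afferents, or sympathetic fibers within the vagus itself. Lidocaine on the nerve cranial to the coils should abolish a reflex, so do this test last. Try 10 to 20 Hz, shorter pulses or a current below 0.7 mA. If you were expecting slowing, also check whether atropine or glycopyrrolate was given, since either would mask it.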